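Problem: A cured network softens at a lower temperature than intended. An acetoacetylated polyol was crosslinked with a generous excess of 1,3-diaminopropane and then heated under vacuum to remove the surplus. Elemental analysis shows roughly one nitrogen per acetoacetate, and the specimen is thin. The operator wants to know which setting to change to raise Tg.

Remedy: Cut the feed to 1.0–1.2 amine groups per acetoacetate, then map Tg between 1 and 2.5 to find its peak. Alternatively, choose a longer diamine, whose Tg should plateau with excess. Stripping cannot be relied on to correct overfeeding, because singly bound diaminopropane appears to curl back onto its enamine, forming a persistent six-membered aminal. That ring contributes nitrogen without crosslinking, so the analysis can look correct while Tg drops. This explanation is unproven, so confirm any gain in crosslinking by rubbery modulus or swelling.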